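To outline a yeast cell's digestive compartment, microscopists apply the dye FM4-64 and wait for it to travel inward. In ageing cultures, especially of certain mutants, the trip takes hours longer, and nobody knows why. The standard wait then shows misleading scattered spots. Timings taken from vigorous specimens can make delay resemble a lasting defect.

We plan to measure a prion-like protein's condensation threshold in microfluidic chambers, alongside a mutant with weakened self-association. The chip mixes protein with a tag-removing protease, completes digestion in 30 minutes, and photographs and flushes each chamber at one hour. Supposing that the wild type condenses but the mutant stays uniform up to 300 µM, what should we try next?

Again, an impaired specimen gets only the time that a robust one needs.

- Growing yeast correspond to the wild-type protein.
- Ageing mutant yeast correspond to the weakened protein.
- The standard wait corresponds to the one-hour cycle.
- Undelivered dye corresponds to droplets yet to form, misread as an inability to condense.

Weak prion-like constructs can stay uniform for 10–12 hours after cleavage and then separate. That is unconfirmed on this chip, but the result wouldn't establish a threshold above 300 µM. Repeat without flushing, at constant temperature, and compare both proteins at 12 hours and again at 24. Seal the samples from the start, using glass chambers if the chip loses water, and wait longer if the threshold is still falling.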